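A biochemist would naturally assume that a mutation chosen to stop ATP hydrolysis stops only that. Yet in the yeast complex that marks where DNA replication begins, Orc4-R267A also abolishes ATP-stimulated DNA binding under stringent conditions. A failure to grip DNA can then be blamed on a failure to split ATP. Whenever one change does two kinds of damage, the intended target risks being charged for both.

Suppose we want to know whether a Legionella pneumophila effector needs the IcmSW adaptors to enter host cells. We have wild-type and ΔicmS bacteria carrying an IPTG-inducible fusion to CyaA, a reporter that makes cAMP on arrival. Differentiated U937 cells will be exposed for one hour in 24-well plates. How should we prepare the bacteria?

Like the yeast mutation, the deletion is being trusted to remove just one activity from a machine whose parts depend on each other. Adaptor help corresponds to hydrolysis, and general export capacity to DNA binding. If capacity falls too, an effector that needs no adaptor will appear to need one.

That does happen, though the timing is peculiar to this system. As ΔicmS cells enter stationary phase, they degrade DotL, the coupling protein of the Dot/Icm secretion apparatus. Growing both strains to the customary motile stage is therefore an unfair comparison, however closely they are matched.

Fortunately, the apparatus already works during exponential growth. Blot hourly samples for DotL to find when it declines. Add IPTG in early exponential phase, induce for about 2.5 hours, and harvest in late exponential phase, ahead of that decline. Include RalF, an adaptor-independent effector, and check that both strains export it about equally.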